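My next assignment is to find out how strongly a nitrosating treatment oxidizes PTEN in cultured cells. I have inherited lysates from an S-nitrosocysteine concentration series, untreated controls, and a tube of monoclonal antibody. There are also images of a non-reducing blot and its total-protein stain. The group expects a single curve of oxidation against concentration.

Above all, I must track how much reduced PTEN disappears. With R as the reduced band over total protein, my curve is 100 × (1 − R_treated/R_control). This reagent can push PTEN into a poorly recognized oxidized state, so taking the shifted band's share of the visible signal could undercount it.

That behavior is documented for just one monoclonal, so I will test mine by giving matched aliquots vehicle, ascorbate or DTT, with each reductant at 20 mM. If only DTT brings the band back, the protein was there all along, probably as a disulfide.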